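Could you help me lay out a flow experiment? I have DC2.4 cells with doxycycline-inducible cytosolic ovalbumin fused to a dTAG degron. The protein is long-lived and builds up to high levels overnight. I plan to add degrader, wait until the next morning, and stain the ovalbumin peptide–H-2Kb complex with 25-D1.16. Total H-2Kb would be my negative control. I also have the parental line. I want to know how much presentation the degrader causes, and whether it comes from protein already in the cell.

Change your negative control first, because total H-2Kb may rise when the experiment works. Class I needs suitable peptides to leave the endoplasmic reticulum efficiently, and these appear to be limiting. Destroying a night's accumulation of ovalbumin can therefore add complexes to the surface. Requiring a flat total could make you reject a real effect, and dividing by it would understate the induction.

1. Give degrader or vehicle to induced cells, parental cells and cells expressing ovalbumin without the degron. The untagged protein's abundance and presentation should not respond.
2. Sample at 0.5, 1, 2, 4, 8 and 24 hours. Presentation can peak near two hours and fade as the pool empties, so your morning endpoint could miss much of it.
3. Measure ovalbumin, the specific complex, total H-2Kb and total H-2Db, using allotype-specific antibodies. H-2Db does not bind this epitope, which makes it your negative control.
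4. Subtract the 25-D1.16 fluorescence of stained parental cells. With the corrected values, calculate 100 × (1 − vehicle/degrader) to get the degrader-dependent percentage. Plot each allotype total separately.
5. Read the controls together. If only H-2Kb rises, and only with degradable ovalbumin, increased peptide supply is supported. If parental cells respond, the drug has an antigen-independent effect. If both allotypes rise only in expressing cells, look into other epitopes or consequences of removing the protein.
6. To test the stored pool, wash out doxycycline, confirm that the transcript has fallen, and then add degrader or vehicle. Compare this with cultures in which induction and degradation begin together, where the antigen is newly made.

The rise in total allotype has been shown in just one macrophage line, and peptide limitation is inferred from it. Your time course will tell you whether it happens in DC2.4 cells. A flat total would not invalidate a specific epitope increase.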